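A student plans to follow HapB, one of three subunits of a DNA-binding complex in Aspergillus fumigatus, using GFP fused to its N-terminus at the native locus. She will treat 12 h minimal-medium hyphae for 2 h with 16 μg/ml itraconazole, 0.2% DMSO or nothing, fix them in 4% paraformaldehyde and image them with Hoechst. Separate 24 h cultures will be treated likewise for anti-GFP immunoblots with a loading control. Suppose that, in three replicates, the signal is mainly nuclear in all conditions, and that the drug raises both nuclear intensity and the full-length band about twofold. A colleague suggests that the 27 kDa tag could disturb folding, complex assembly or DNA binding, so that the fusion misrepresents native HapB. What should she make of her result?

The concern about the tag is reasonable in principle, since HapB must join HapC and HapE to bind CCAAT sites. To overturn this result, though, GFP would have to create either the nuclear localisation or the response to itraconazole.

Neither is likely. GFP does not concentrate in nuclei by itself, and a badly misfolded fusion would tend to aggregate or be degraded, whereas she sees nuclear signal and a full-length band. HapB's assembly and DNA-binding functions lie in a conserved internal region, which a terminal tag need not obstruct. GFP might alter the protein's baseline stability, but the same tag is present in every condition, so it would need a drug-specific effect to manufacture a twofold rise. Nothing here suggests one, and expression from the native locus avoids the usual problems of extra copies.

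Itraconazole could also change hyphal shape or nuclear size enough to brighten nuclei without increasing the amount of protein. The matching rise on the immunoblot argues against that, as well as against free GFP or fixation explaining the increase. The cultures differ in age, so the exact numerical agreement should not be pressed, but both show the same response.

She should conclude that HapB, as reported by the fusion, is mainly nuclear and becomes about twice as abundant after 2 h of itraconazole, with no sign of a major relocation. Comparing growth and azole susceptibility with the parent would support any later claim about the complex's function, but her localisation and abundance result stands.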